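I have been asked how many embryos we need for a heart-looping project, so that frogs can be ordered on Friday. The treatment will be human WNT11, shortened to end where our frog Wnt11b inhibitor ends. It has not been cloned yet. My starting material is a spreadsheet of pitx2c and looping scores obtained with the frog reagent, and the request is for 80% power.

Borrowing those rates would probably leave us underpowered. Human WNT11 cut at the aligned residue, 283, accumulates poorly. Ending at 271 improves it, although equivalent shortening weakens the frog protein. No reliable conversion factor exists.

I'll first pilot both endpoints, without extra residues, at equal mRNA doses beside full-length WNT11 and our frog inhibitor. I'll select by loading-normalized protein abundance and absent pitx2c, counting bilateral expression separately because it suggests excess signaling. The winner's own looping rate then goes into the power calculation. Friday's order should cover that pilot.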